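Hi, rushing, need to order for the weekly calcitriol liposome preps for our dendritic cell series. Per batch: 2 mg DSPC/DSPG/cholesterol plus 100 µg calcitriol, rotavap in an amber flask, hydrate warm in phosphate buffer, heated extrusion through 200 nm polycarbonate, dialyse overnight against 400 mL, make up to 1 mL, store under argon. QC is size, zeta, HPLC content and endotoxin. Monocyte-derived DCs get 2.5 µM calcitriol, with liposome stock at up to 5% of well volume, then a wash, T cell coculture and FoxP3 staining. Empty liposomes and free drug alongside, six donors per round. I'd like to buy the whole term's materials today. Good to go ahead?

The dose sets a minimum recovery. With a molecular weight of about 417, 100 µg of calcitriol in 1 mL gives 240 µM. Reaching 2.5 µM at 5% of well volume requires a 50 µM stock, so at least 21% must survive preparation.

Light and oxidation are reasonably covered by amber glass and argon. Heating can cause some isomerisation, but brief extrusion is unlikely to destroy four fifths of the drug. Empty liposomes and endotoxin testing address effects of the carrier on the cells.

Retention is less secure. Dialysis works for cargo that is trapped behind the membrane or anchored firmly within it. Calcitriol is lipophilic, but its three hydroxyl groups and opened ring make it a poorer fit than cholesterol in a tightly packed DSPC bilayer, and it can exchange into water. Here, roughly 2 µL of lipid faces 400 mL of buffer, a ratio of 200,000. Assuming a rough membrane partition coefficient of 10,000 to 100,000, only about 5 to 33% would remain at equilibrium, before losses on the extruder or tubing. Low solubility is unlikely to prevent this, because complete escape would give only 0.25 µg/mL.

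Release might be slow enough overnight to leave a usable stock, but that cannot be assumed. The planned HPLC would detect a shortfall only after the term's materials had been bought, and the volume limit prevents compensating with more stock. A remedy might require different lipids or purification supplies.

Which of those addresses the likely cause? Gentler purification can preserve only the drug that the membrane has accepted, whereas the main lipid affects both entry and retention. If tightly packed saturated chains exclude calcitriol, every DSPC batch risks being too weak, despite normal size and zeta potential. Unsaturated DOPC keeps the same headgroup and chain length but packs more loosely, so it should accommodate the drug better. The planned dendritic cell work gives no evident reason to prefer a rigid membrane.

Replace DSPC with DOPC before committing the term's budget. Since the size of the improvement needs measuring, buy a small amount today and take one batch through the otherwise unchanged process. Place the full order when HPLC shows a final stock comfortably above 50 µM, or about 21 µg/mL.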